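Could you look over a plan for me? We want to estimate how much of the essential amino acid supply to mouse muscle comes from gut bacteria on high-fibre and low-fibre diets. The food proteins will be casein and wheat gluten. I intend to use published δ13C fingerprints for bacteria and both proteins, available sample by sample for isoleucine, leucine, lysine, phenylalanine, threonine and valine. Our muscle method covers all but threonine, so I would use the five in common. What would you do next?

First find out whether bacteria remain distinguishable from each food protein without threonine. Your software will produce estimates either way, and the published separation only vouches for six amino acids.

A single omission can matter: one phytoplankton library confuses diatoms with prasinophytes without isoleucine, yet keeps its groups apart without lysine. Isoleucine may supply a contrast missing from the rest, or the remaining contrasts may be too faint for those cultures to resolve.

Fit a discriminant model to your references twice, with six amino acids and with your five. Each time, subtract each sample's own mean over the panel being used. Compare cross-validated errors for bacteria against casein and bacteria against gluten, since an overall score can hide one bad pair.

If both pairs stay distinct, centre the muscle values over those five and proceed to estimating contributions. If either overlaps, get threonine measured. If that is impossible, compare the five centred amino acids individually between diet groups, and leave the microbial percentage out of the paper.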